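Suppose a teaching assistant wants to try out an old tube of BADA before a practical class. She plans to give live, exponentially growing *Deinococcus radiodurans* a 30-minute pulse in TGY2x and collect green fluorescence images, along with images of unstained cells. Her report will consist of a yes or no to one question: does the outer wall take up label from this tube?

**1. When does BADA alone mislead in this organism, and is this such a case?**

In live, exponentially growing *D. radiodurans*, a 30-minute pulse labels the outer wall but can leave septa dark, even though that dark wall later expands. Someone counting cells could take two sisters for one, and someone mapping growth could conclude that only the outer wall grows. Those jobs, like locating septa, call for the membrane stain Nile Red as well.

The assistant, however, is asking only whether the outer wall takes up label. That is the surface BADA does show, and her answer will be the same whether the septa are bright or dark. One dye is enough.

**2. What should she do at the bench?**

She should split the culture and add 31 µM BADA to one portion, leaving the other unstained. Both go to 30 °C with agitation for 30 minutes. She then rinses both in medium and images them immediately, finding the cells in transmitted light so that she does not select only bright ones. Illumination, exposure and display range should be identical for the two samples. Finally, she looks across several fields for green rims that stand clearly above the background of the unstained cells.

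**3. How should she read the images?**

Clear green rims confined to the stained sample mean that the outer wall took up label during the pulse. A missing line between sisters is no reason to reject the tube, since that can happen with perfectly good BADA. If the rims themselves are absent, she should check the culture and microscope settings before blaming the dye. If they are present, she should report yes and keep the tube for the class, with no counterstain needed.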